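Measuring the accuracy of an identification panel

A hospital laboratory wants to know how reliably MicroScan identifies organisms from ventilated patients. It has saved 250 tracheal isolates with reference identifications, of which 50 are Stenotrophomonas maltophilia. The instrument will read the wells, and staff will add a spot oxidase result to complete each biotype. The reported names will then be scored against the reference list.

Most people would check one oxidase reagent with Pseudomonas aeruginosa and Escherichia coli and trust it thereafter. Yet a product can pass both and read S. maltophilia as positive where another reads negative. That entry alone can yield the wrong non-fermenter. If this befell a quarter of the species here, apparent accuracy would drop five percentage points.

Begin by testing two manufacturers' products on the controls and on ten or more confirmed S. maltophilia from another source. Use the same overnight blood agar cultures and each product's stated reading time. Favor the one that leaves this species negative while detecting positive controls, and agree that it decides conflicts.

If a product with unexpected positives must be used, confirm all its positives with the other. For misidentified non-fermenters, retest with the second product and recalculate from the existing wells. A correct name at 85% probability or higher implicates oxidase. Keep doubly confirmed positives, which can be genuine, and report products, lots and both accuracies.

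The supporting evidence is slim, so count disagreements locally.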